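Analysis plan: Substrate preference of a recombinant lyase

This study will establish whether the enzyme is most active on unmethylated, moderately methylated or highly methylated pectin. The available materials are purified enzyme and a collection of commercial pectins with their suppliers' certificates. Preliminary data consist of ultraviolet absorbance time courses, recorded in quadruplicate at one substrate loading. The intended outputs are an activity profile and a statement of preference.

These data arise from products whose extraction and processing alter both ester content and chain length. Each rate therefore reflects several properties, and length may be the stronger predictor. An unadjusted profile could credit methylation for rapid cleavage of a fragmented product.

Substrates. We will include roughly fifteen pectins, with polygalacturonic acid and multiple products at similar methylation levels. Rhamnogalacturonans are ineligible because their backbone differs.

Measurements. Pullulan-calibrated size-exclusion chromatography will supply apparent number-average molecular weight (Mn) and reveal broad or low-mass peaks. Galacturonic acid (GalA) will be determined colorimetrically. Methanol and acetate liberated by saponification, per 100 moles of GalA, will define methylation (DM) and acetylation (DA). Initial rates will be read at 235 nm with 0.5 mg/mL substrate and 1 mM calcium at pH 8.

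Primary analysis. After scaling each predictor as z = (value − mean)/SD, we will fit:

rate = b0 + b1·zDM + b2·zDM² + b3·zMn + b4·zGalA + b5·zDA

The quadratic term accommodates an intermediate optimum. Size and methylation effects will be compared directly, since the size association is correlational and does not hold for every enzyme.

Robustness. Each product counts once, regardless of replication. We will check for strong DM–Mn correlation and repeat the fit omitting each pectin. A reduced panel will lose the DA term first, as acetylation below about 4% appears unimportant. If only a handful remain, size-matched comparisons will replace regression.

Kinetics. Methylation often influences Km far more than Vmax, allowing concentration to erase or reverse a preference. Three pectins of similarly high Mn, near 0, 55 and 80% DM, will be assayed over 0.01–2 mg/mL. Fitting v = Vmax·S/(Km + S) will yield Km and Vmax/Km, with only the latter reported for nonsaturating curves. Downturns will be examined for calcium-induced thickening.

Reporting. Activity will be plotted against measured DM, annotated with Mn and concentration. A preference must persist after size adjustment and match the kinetics. We will draw no conclusions about methyl distribution along chains.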